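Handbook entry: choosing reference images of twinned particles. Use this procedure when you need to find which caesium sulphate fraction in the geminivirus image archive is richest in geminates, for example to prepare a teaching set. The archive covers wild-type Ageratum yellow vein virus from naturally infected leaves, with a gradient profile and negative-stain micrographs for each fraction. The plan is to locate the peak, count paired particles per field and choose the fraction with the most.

1. Take the pairs in this collection as geminates. Pair counts mislead when coat protein is expressed in trans with a full-length replicon, because even wild type then makes many doubles of adjacent isometric shells, and interface mutants can make doubles without geminates. The archive comes from wild-type infection, which gives essentially all geminates.

2. Select the peak fraction and its neighbours from the gradient profile. The band shows where the particles are concentrated, so there is little to gain from distant fractions.

3. Open the same number of fields for each fraction, at one magnification. Equal areas make the counts comparable.

4. Count each paired particle once, and divide the total by the number of fields. Averaging evens out the patchy spread of particles on a grid.

5. Choose the fraction with the highest mean, since it offers the most examples per image. Copy its clearest micrographs into the teaching set and label the pairs as geminate particles.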